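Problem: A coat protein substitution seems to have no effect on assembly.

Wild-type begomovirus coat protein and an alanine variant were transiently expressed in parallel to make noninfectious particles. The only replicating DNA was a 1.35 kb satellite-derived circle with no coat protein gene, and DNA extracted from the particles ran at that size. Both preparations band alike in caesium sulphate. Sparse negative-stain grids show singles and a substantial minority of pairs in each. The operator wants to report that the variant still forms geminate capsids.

Assessment: The ordinary comparison of pairs and singles is appropriate.

Counting pairs overstates assembly when particles package full-length DNA, around 2.7 kb. A protein with a defective geminate interface can then make doubles, two isometric shells probably held together by one DNA molecule. Such preparations band like wild type, and only a straight, full-width junction identifies a real geminate.

Here the packaged circle is half-length and fits inside one shell, so that source of doubles is absent. An interface-defective protein would be expected to give only singles. Plentiful pairs therefore support the operator's reading.

Procedure:

1. Confirm from the records that both samples had the same harvest time, purification and staining.

2. Check the control. Wild-type begomovirus protein with half-length DNA should give a mixture, with singles somewhat outnumbering geminates. A large population of singles is no cause for alarm.

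3. Photograph several well-stained areas on each grid without choosing them for their pair content, and hide the sample names.

4. Count geminate pairs (G) and isometric singles (I). List overlapping or damaged objects separately.

5. Calculate G/(G + I) for each protein and state how many particles were scored.

6. Repeat with independent preparations, so that any difference between the proteins can be judged against normal variation between batches.

Outcome: If the fractions agree, report that the substitution is tolerated for geminate assembly with this DNA. A reproducibly smaller fraction suggests a partial defect. The matching gradients can be cited as support for encapsidation, while the images supply the evidence for particle shape.

Keep the conclusion to the protein and DNA length tested. This design may not transfer to mastrevirus or curtovirus proteins, which may give no recoverable particles with half-length satellite DNA, so try a wild-type control first if you change genus.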